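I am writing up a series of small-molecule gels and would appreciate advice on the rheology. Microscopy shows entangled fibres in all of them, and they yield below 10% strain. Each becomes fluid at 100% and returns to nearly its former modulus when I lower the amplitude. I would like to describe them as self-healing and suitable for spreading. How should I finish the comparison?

Find out whether they still heal after several hundred percent before making either claim broadly. Becoming fluid is weak evidence of structural breakdown, since surviving fibres can probably just reconnect. Gels that look equally good at 100% may differ enormously under spreading conditions.

Start each gel fresh, at 1 Hz and a small strain within everyone's linear range, and record the plateau as G′₀. Impose seven bursts of 3 minutes, rising evenly from 100% to 700%, with half an hour at the small strain after each. Plot 100 × recovered G′ / G′₀ against burst strain.

Later bursts act on material that is already damaged, so follow up with unused samples at 100%, at 700% and near any halfway point in recovery. Cycle these three times, using 10 minutes of shear and 50 of rest throughout. Examine the sample edge, and repeat any failures on rough plates.

Publish mild and severe recovery together, with their conditions, and rest the spreading claim on the latter. Support for 700% as an endpoint is slim, so let your plots show whether it is far enough.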